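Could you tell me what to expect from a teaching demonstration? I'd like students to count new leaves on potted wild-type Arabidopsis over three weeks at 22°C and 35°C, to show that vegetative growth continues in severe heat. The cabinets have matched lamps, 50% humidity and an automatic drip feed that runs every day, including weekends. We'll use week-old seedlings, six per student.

Most people would fear pots drying out between classes, but your drip feed covers that.

The weakness is that you've secured a supply without considering the demand. Air takes up water much faster when it is hot, even at the same percentage humidity, and anything that is refilled through a narrow channel can run dry beside a full tank.

Your hot cabinet will have roughly twice the drying power of the cool one, probably more than seedling roots can make good. Expect leaf counts to level off, and possibly some deaths. Students would leave believing that 35°C itself prevents growth, the opposite of what you meant to show.

Arabidopsis can make leaves for about a month at up to 36°C, but above about 32°C it needs 80% humidity or more, and watering is no substitute. Humidify the hot cabinet or fit vented covers, then log both humidity and temperature beside the seedlings. At 80%, its drying power will be close to that of your cool cabinet. The threshold isn't precisely established, so rehearse with one tray before term, check that new leaves keep appearing, and hold that humidity for the full three weeks.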